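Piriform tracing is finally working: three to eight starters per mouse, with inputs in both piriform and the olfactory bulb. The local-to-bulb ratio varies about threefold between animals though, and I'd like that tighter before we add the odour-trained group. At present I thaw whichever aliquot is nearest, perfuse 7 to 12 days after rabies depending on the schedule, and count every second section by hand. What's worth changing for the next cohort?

Fix the survival time first, at seven days for everyone, or ten if your bulb counts are low. Label keeps accumulating over that window, and local and distant inputs needn't appear at the same rate. Use one lot of each virus in single-use aliquots, with fixed volumes and a fixed helper-to-rabies interval.

Next, count every section through the injection site and bulb. With three to eight starters, alternate sections can miss half of them, and small bulb counts are noisy. Record each starter's layer and anteroposterior position too, because semilunar cells get relatively more bulb input than pyramidal cells, and that mix alone could explain much of your spread.

Add three or four mice given helper and rabies without Cre, or whichever driver you use, at the same doses and survival time. Leaky TVA can produce tag-negative local cells that inflate the ratio most when starters are few. Confirm that the control bulbs are blank, subtract the control mean from the piriform counts only, and check that your conclusions survive subtracting the highest control count. If you find many, dilute the TVA helper or use TVA66T.

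Before starting, plot your existing ratios against survival time, starter number and starter layer to see which matters. If the question allows it, 20 to 50 starters would average out cell differences. Otherwise, expect some spread to remain, and size the groups from the variance of the corrected ratio, avoiding logs because subtraction can leave zero or negative counts. Run trained and control mice interleaved, and count them blind.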